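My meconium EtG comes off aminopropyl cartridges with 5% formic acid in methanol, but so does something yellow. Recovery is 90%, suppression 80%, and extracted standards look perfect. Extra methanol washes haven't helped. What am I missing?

Your 5% acid releases EtG and interferences together, probably bile pigments and colorless bile acids. They bind ionically, so methanol washes leave them behind. I'd step the acid up instead:

- First, wash with 1 mL each of 5:95 ammonium hydroxide (25%)/acetonitrile, 1% formic acid in methanol to remove interferences, then methanol. Dry and elute EtG with 1 mL of 3% formic acid in methanol. Keep that order, and avoid methanolic ammonia, which strips EtG. Brands may differ, so check the washes for losses.
- If needed, dry the eluate, redissolve in 0.1% aqueous formic acid and centrifuge. Pass it through conditioned C18 to trap bile material, collecting the flow-through and a small water rinse.
- Alternatively, try eluting the aminopropyl with 2% formic acid in water, which saves a cartridge but dries more slowly.

Compare using spikes before and after extraction, because losing the yellow doesn't prove you've lost the suppression. If it persists, infuse EtG post-column while injecting a blank extract. A dip at the void suggests salts, so increase retention with a nearly fully aqueous start on a polar-compatible column.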